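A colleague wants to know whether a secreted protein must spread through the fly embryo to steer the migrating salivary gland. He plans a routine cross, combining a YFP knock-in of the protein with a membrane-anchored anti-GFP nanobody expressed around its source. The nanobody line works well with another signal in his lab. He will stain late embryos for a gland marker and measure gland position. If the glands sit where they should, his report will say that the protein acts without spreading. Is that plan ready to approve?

Not yet, because nothing in it shows that the nanobody holds this protein. In C. elegans, this kind of trap, called Morphotrap, works for the Wnt EGL-20 but does not visibly capture YPET-tagged EGL-17 when expressed in body wall muscle. Sex myoblasts then migrate normally even though they need EGL-17 to disperse. A compatible tag and success with another ligand therefore leave his fly pairing unsettled, and a gland stain cannot distinguish dispensable spreading from an empty trap.

The revised plan should run in this order.

First, image the tagged protein on the trap tissue in embryos with and without the trap, using identical settings. Ideally, include the lab's other signal as an example of successful capture.

Second, if the protein accumulates, measure how much reaches the gland cells, against controls at the same stage and position. Read gland position in light of that depletion, since cells can arrive correctly on a reduced supply.

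Third, if it does not accumulate, draw no conclusion about spreading. Express the protein's own receptor near the source as a sink, which needs no recognition of the tag. This partly depletes EGL-17 in worms. It is the first thing to try for reducing spread in his embryos, where he will need to measure both collection on the sink and loss from the gland.

Fourth, to block spreading, add a transmembrane domain to the endogenous protein. Because that alters the ligand, also express the tethered and free forms in cells touching the gland in otherwise wild-type embryos. An active tethered form should disturb migration as the free form does.

Approve the imaging now, and have him score the nanobody cross only once he sees accumulation and has measured depletion. If the trap tissue looks the same as in controls, he should set that cross aside and build the receptor line.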